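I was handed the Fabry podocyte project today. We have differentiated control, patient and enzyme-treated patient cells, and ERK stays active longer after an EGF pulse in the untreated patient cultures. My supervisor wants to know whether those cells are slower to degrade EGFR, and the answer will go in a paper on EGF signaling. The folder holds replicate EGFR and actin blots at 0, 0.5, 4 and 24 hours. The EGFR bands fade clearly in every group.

A hasty write-up would go wrong if it turned an EGFR result into a verdict on all receptors. Storage disease cells can clear EGFR while retaining a lipid-raft receptor, so a claim about overall degradation or enzyme benefit would need a second entry route tested. My question, though, concerns EGFR itself, and we measured it in the relevant differentiated cells. One receptor is enough. I will divide EGFR by actin, express each time point as a percentage of time zero, compare the three groups, and report whether EGFR degradation is slower.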